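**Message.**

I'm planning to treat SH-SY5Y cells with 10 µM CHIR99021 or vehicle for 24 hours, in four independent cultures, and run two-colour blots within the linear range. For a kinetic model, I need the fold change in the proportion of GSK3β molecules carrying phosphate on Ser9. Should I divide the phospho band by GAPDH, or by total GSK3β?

**Reply.** Your second option uses a denominator that the treatment can move. That causes trouble whenever a ratio is read as the amount of its numerator, because losing denominator then passes for a gain. And this treatment does lower total GSK3β, so the lanes needn't match, and phospho/total can increase with no more phosphoprotein present.

You, however, want a proportion. If the pool halves and the phosphorylated molecules stay equally numerous, their share really has doubled, and that is what your model should receive. Dividing by GAPDH would miss it.

So use total GSK3β. Calculate phospho/total in each lane, divide the treated value by its matched vehicle value, and summarise across the four cultures as the fold change in phosphorylated proportion.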